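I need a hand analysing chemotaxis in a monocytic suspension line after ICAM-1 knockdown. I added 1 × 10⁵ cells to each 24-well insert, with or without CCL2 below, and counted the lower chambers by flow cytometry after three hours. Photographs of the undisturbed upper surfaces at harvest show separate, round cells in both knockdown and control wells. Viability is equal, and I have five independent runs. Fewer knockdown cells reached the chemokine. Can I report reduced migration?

Yes, provided the usual analysis supports it. Changing an adhesion molecule can confuse a transwell comparison when one line aggregates on a crowded membrane over a long incubation and its cells keep each other from crossing. Your photographs show that both lines were still single cells when the assay ended. That explanation does not apply, and you can use the counts you have.

1. Convert flow events to absolute cell numbers using your counting beads or measured acquisition volume, and express them as percentages of input.
2. Average any replicate wells within each run.
3. For each line, show migration with and without CCL2, then subtract the latter to obtain the chemokine-driven response.
4. Compare knockdown with control using a paired analysis across the five runs, and give the difference with its confidence interval.

If migration falls both with and without CCL2, describe a general migration defect. If baseline migration is preserved and only the stimulated response falls, describe reduced migration toward CCL2. State the cell input, pore size and incubation time in your methods.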